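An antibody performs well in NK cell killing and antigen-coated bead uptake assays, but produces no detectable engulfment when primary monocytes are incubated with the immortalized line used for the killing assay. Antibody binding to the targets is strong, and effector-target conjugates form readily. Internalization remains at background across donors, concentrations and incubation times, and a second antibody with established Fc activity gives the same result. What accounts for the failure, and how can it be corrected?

The line is probably too large for monocytes to engulf. NK killing needs only contact and beads are small, whereas phagocytosis requires enclosing the whole cell. The second antibody's failure also points to the cell pairing.

Switch to smaller, antigen-positive primary cells. For HIV, replace CEM-NKr with activated, infected CD4+ T cells (10 to 40% p24-positive is enough). Size isn't a proven cause and some labs do get uptake with lines, so compare both targets side by side with isotype controls. Use a membrane dye and microscopy to distinguish engulfment from nibbling.

The other main possibility is CD47 signaling to monocyte SIRPα. Block CD47 with an Fc-silent reagent or F(ab')2 at about 10 µg/mL, or knock it out, including a control without your antibody. Rescue would implicate this brake.

If you need a line, try macrophages differentiated for seven days in 50 ng/mL M-CSF, with and without blockade, using rituximab-coated Raji cells as their positive control. Alternatively, express the antigen in a smaller line and validate it against primary targets.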